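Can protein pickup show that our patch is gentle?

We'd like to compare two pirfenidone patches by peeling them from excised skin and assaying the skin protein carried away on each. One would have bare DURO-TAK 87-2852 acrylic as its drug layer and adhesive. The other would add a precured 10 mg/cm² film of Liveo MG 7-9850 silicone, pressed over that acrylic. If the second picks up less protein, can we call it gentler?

Most people would subtract an unused-patch blank and compare protein per square centimetre. That only works if the surface that touched the skin reaches the assay tube. Precured MG 7-9850 pressed onto a pirfenidone matrix of DURO-TAK 87-2852 stays behind on removal, so a low reading could simply mean that your collecting surface is still on the skin.

Rebuild the silicone version first. Dry the acrylic at 80 °C for an hour and cool it. Mix the silicone 1:1, degas, spread it straight onto the acrylic within 30 minutes, and cure at 80 °C for 20 minutes. Use about 18 mg/cm², checked by weighing equal discs with and without silicone. Your planned 10 mg/cm² still detaches under this cure.

Peel spare strips from a glove to see that the layers stay together. Whether the rebuilt patch is gentler remains for your assay to answer. When the spares leave nothing behind, run the comparison with matched pressure, contact time and peel speed, using a blank for each patch type.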